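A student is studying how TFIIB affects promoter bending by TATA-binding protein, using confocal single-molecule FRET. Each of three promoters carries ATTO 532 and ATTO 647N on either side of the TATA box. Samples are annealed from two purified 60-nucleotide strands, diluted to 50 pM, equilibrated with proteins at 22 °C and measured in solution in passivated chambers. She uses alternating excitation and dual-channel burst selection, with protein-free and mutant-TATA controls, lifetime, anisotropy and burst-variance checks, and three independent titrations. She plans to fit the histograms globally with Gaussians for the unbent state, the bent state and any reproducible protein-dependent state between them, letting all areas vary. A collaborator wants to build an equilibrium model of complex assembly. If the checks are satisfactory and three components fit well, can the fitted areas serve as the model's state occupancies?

A fitted area measures the share of accepted bursts with a given FRET efficiency, whereas an assembly model needs the share of molecules with a given composition. Several threats to that correspondence are already covered. Alternating excitation and dual-channel selection remove most singly labelled or bleached molecules. Satisfactory lifetimes and anisotropies argue against an intermediate created by protein contacting a dye, and burst variance argues against averaging by exchange during transit. The mutant promoter tests for nonspecific bending.

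None of these checks establishes that free and bound DNA are counted equally. A complex carrying TBP and TFIIB probably diffuses more slowly, yields more photons per passage and clears the burst threshold more often. Because the free duplex is already a long rod and bending compacts it, the bias may be modest. It would nevertheless repeat in all three titrations and could exaggerate stabilisation by TFIIB.

The more serious risk is that the dyes report shape alone. The bent peak may contain both TBP–DNA and TFIIB–TBP–DNA. The unbent peak is pure free DNA in the protein-free control, but in a titration it may also contain protein-bound DNA that has not bent. Likewise, a real intermediate could be another conformation of the same complex. Three well-fitting Gaussians therefore need not represent three assembly steps, and treating them that way could give precise but incorrect binding constants.

The areas should be passed on as apparent conformational fractions, and should not be equated directly with assembly occupancies. The collaborator should express each area as a sum over the species that could share that geometry, fitting across protein concentrations. Beforehand, the student should reanalyse the existing photon records over a range of burst thresholds, so that any drift in the areas enters that fit as systematic uncertainty.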